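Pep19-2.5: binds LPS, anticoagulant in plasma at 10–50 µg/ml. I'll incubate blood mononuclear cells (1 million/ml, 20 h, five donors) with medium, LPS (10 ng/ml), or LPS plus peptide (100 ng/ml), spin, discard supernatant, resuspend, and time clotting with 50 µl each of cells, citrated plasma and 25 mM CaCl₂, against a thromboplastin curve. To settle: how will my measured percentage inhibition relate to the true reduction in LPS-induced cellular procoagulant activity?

Since the peptide is itself anticoagulant, carryover deserves a quick calculation. Your 100 ng/ml is already 100 to 500 times below the active range. Even if every molecule stayed with the cells, resuspending in the original volume and diluting threefold in the assay would give about 33 ng/ml. Concentrating the cells tenfold would still leave you thirtyfold short. Direct masking of cell-surface phospholipid is also unlikely to matter at this dose, and adding peptide to LPS-treated cells just before the spin would check it.

Harvesting leaves behind shed tissue factor vesicles and any firmly attached monocytes. Losing the same proportion from each group cancels in a percentage, so only a substantial treatment-dependent difference would mislead you. The vesicles fall outside your cellular endpoint anyway, and low-binding tubes or thorough detachment should keep monocyte recovery comparable.

Your measured inhibition should therefore approximate the true reduction in LPS-induced cellular procoagulant activity, without appreciable inflation by the peptide. Convert clotting times to thromboplastin units first, staying within the log-log standard curve. Then calculate, for each donor, 100 × (LPS − LPS with peptide)/(LPS − medium).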